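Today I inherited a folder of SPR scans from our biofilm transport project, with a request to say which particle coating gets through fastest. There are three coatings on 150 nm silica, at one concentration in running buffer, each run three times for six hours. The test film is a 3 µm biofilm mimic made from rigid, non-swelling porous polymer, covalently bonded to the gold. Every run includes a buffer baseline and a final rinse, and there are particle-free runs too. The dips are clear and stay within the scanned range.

My first thought is to follow the resonance angle, so I should ask whether anything besides particles could move it. The plasmon sees only the lowest few hundred nanometres. In a living biofilm, that region can loosen, dragging the angle down for hours while particles are actually arriving. If I had that kind of sample, I would use the reflectivity at the dip minimum as my early indicator.

But this film is a rigid, non-swelling polymer fixed to the gold. It cannot loosen or rearrange, so that competing signal is absent. Silica replacing buffer in the lowest pores should simply raise the local refractive index and hence the angle. I will use the ordinary analysis.

1. I will check that each baseline is steady before injection, so that incomplete wetting or temperature drift does not pass for transport.
2. I will fit every dip locally for its angle θ, using the same procedure throughout.
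3. I will calculate Δθ = θ(t) − θ(t₀), taking t₀ as injection, and subtract the particle-free trace at matching times.
4. I will record when each corrected trace first rises and stays above the control variation, along with its initial slope and its value at six hours.
5. I will rank the coatings by arrival time and slope, calling a tie wherever the differences are within replicate scatter. The particles match in size, material and concentration, so their responses are comparable.
6. I will report the shift remaining after the rinse separately, because retention and speed of arrival are different questions.

If a coating leaves the angle flat, I will write that it showed no detectable accumulation at the base within six hours. I will also state that the ranking describes this polymer mimic, since a living film may admit the particles differently.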